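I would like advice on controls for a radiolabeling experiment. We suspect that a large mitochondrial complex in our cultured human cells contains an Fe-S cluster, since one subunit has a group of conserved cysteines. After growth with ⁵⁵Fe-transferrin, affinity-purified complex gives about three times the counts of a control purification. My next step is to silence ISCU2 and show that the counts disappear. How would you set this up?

I would silence the cysteine-bearing subunit instead. Cells lacking ISCU2 act starved of iron and load their mitochondria with it, probably forming aggregates that come down with the resin. Your counts may well rise even if the cluster is real, and a tripled background would hide its complete loss. Removing the ligating subunit can remove the signal while leaving iron regulation alone.

1. Put the tag on a non-ligating subunit, and use an unrelated mitochondrial protein with the same tag for background.
2. Transfect siRNA on days zero and three, covering every suspected cluster. Label from day three, induce the bait on day four, and harvest on day six.
3. Continue only if lysate ⁵⁵Fe per milligram is similar across conditions.
4. Divide resin counts by input protein and look for a fall toward background. Blot for bait and partners, since assembly may also suffer.

A fall supports specific iron binding, although cluster type requires spectroscopy or a structure. Results differ among labs, so if you still want ISCU2, first test its knockdown on lysate iron and control-resin counts.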